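Just ahead of the plant coding sequence for S-adenosylmethionine decarboxylase sits a tiny regulatory reading frame. In some transcripts the two are fused. Reject all such fusions as annotation mistakes, and your search loses a real regulator.

Prion testing has a similar trap. Disease-associated protein normally survives digestion as a smaller fragment, but on steel it can survive at its original size, possibly shielded by the surface. Demand shrinkage and you overlook contamination. Both filters mistake a common trait for a necessary one.

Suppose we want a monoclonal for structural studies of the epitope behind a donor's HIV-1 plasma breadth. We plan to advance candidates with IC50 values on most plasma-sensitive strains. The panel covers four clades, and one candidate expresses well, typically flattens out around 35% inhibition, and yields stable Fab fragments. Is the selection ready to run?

Notice that we too have a gate with no appeal, and those shut out whole classes of true cases. A low curve is our fused transcript, our unshifted band. We would call its virus resistant and perhaps drop the very antibody we want.

So change the plan first, because incomplete neutralizers can share the plasma's specificity. Read sensitivity and potency across the panel at 20% absolute inhibition, the IC20. Verify that an irrelevant antibody never gets there and that weak antibodies don't turn broad. If noise crosses the line, raise it above the scatter. Then choose by overlap with plasma and by negative rank correlation with its ID50 titres.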